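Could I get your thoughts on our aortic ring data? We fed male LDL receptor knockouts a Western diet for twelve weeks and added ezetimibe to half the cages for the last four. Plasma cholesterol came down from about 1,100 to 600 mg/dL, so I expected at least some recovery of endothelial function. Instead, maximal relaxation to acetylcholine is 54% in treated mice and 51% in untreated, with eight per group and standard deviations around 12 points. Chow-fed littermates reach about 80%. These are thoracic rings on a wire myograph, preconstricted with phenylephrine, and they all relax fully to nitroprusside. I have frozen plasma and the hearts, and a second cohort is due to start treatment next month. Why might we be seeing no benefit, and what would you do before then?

My best bet is that the treatment was too little and too late. At 600 mg/dL, your mice still have two to three times the cholesterol of chow-fed knockouts, enough to sustain endothelial dysfunction, and four weeks is a short recovery. Full relaxation to nitroprusside points to the endothelium, provided its EC50 hasn't shifted.

You could also have missed a modest benefit. Your three-point difference has a 95% confidence interval of roughly minus 10 to plus 16, so recovery of half the deficit remains possible, and treating by cage adds uncertainty. The other candidates are unequal preconstriction and constrictor prostanoids masking a gain in nitric oxide.

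Start with the traces you have. Fit the full acetylcholine curves, averaging rings within each mouse, and compare EC50 and phenylephrine tone. Stronger preconstriction blunts relaxation, while a rebound contraction above about 1 µM acetylcholine suggests prostanoids. Then measure plasma serum amyloid A and stain the aortic roots with Oil Red O and for CD68. Persistently raised amyloid A would support an inadequate intervention, although unchanged plaque size after four weeks would tell you little.

For the next cohort, I'd treat for eight weeks and add an arm switched to chow as a positive control for reversal. Take a baseline group when treatment starts, so you can distinguish recovery from halted progression. Twelve mice per group, spread over several cages, gives about 80% power for a 15-point difference, while 10 points needs about 24. If mice are limited, prioritize the chow switch.

On the myograph, use the same aortic segment and titrate phenylephrine to 70 to 80% of maximum. Run parallel rings with 100 µM L-NAME, 10 µM indomethacin or 1 mM tempol to test for nitric oxide, prostanoids and superoxide, respectively. If chow restores relaxation and ezetimibe doesn't, you probably need deeper lowering. If neither does, move to prevention and give ezetimibe from the first day of the diet.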